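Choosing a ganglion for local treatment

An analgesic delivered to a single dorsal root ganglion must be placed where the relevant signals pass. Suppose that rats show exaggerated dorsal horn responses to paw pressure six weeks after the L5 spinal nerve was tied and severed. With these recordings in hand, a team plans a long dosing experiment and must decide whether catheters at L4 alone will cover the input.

Before placing catheters, test whether L5 has reconnected. In separate six-week rats, record from centrally cut filaments throughout the L5 dorsal root while stimulating the sciatic nerve and pressing the paw.

A secure knot proves nothing, since axons can detour around it in a barely visible, translucent strand. Sciatic conduction can return within two weeks, and paw innervation within three to four. If paw pressure activates L5, treating L4 alone leaves some input uncovered, so add an L5 treatment group. Such activity does not by itself show that L5 causes pain behavior.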